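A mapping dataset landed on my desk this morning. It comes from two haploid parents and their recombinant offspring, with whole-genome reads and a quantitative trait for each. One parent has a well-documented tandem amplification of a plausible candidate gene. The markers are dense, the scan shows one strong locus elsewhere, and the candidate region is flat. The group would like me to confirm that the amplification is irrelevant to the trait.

Before agreeing, I should spell out the inference. A flat scan says that ancestry here has no detectable effect. Getting from ancestry to dosage requires that offspring kept their parent's array length, and nobody has checked. Repeats can be lost or gained in a single cross with every surrounding marker intact. Neither marker density nor knowing the array's location protects me.

My first job is therefore a count for each phenotyped offspring, taken as mean deduplicated coverage of the repeat unit over coverage of unique flanks. I cannot predict whether this particular array is unstable, but plotting counts by haplotype will show me. If they match the parents, the scan was a fair test of the average effect.

Next I fit trait against copies, genotype at the strong locus, and their interaction. I want a slope and confidence interval for each background, since pooling could bury an effect confined to one. I will repeat this within the amplified haplotype and request matched clones, including a single-copy one. "Irrelevant" requires that these tests exclude any effect we would care about.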